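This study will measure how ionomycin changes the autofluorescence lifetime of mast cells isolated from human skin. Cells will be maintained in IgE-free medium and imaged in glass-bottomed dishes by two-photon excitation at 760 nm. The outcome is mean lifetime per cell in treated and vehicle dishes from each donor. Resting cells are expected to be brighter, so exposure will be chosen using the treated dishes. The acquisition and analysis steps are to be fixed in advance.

The cells are unsensitized and will be measured in culture. Under those conditions, resting, long-lifetime cells are about 1.4 times brighter than activated, short-lifetime cells, so the treated dishes are the correct guide to exposure. The order reverses in living dermis, where borrowing culture brightness identifies the wrong dim group. No setting or brightness estimate from this study will be carried into skin, so that problem does not arise.

Imaging will use 3–5 mW. Exposure will be set so that ionomycin-treated cells lie clearly above background and give enough photons for fitting. Power, exposure, binning and threshold will then be held constant across all dishes.

Each cell's decay will be fitted with two exponentials, and its mean lifetime calculated as (a₁τ₁ + a₂τ₂)/(a₁ + a₂), where a and τ are the fitted amplitudes and lifetimes. Values will be averaged by dish and then by donor and condition. The treatment effect will be reported as the paired difference across donors, with a confidence interval. Exposure will be set on the treated cells, as proposed.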